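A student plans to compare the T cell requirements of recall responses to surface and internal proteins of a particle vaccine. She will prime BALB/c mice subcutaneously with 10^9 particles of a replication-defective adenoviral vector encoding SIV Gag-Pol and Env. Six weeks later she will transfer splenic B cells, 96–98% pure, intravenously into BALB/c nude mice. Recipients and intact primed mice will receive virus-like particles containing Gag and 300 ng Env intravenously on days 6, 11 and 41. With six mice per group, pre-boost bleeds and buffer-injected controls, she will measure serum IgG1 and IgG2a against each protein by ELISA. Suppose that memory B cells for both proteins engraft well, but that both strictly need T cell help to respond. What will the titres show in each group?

Intact primed mice will show strong rises in IgG1 and IgG2a against both Gag and Env after the first boost, with titres sustained or increased by later doses. Nude recipients will stay near their pre-boost and buffer-control levels for both proteins. Buffer-injected intact mice will retain their priming titres without a rise.

Intact mice have memory helper T cells, whereas nude recipients lack effective help, so their engrafted memory B cells remain quiet. Could the vector have activated donor B cells enough to permit a new Env response that mimics recall? That is very unlikely. Such nonspecific activation fades within days, the vector cannot replicate, and transfer comes six weeks later.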